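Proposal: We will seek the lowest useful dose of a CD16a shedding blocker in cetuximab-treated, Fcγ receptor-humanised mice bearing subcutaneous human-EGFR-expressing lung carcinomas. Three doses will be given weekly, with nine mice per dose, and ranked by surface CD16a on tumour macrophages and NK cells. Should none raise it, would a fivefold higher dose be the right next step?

Review: The ranking assumes that a surface level follows a single process. Where production and internal traffic also vary, the order can invert. Thus macrophages staining weakly for the fat transporter CD36 can import more fat, possibly because some transporter waits inside.

In your tumours, CD16a can fall under an effective combination, probably because influences besides cleavage govern it. Escalating could mean abandoning doses that already work.

Change the readout before the dose. Use blood NK cells, whose CD16a is lowered by cetuximab and protected by the blocker. Include isotype and cetuximab-only controls, and the established 0.1 mg blocker dose. On day 21, verify the loss with cetuximab alone, then select the lowest dose that prevents it.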